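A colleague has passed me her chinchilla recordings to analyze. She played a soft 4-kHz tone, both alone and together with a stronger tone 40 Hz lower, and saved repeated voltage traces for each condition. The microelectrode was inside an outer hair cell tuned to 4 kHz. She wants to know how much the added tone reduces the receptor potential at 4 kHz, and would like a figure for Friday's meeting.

Does the close spacing matter? It does at the round window, where currents from many cells around the traveling-wave peak sum with differing phases and largely cancel. There the suppressible part is about 18 dB down, and an octave-higher suppressor gives a larger signal from its own place. But these traces come from inside one cell, so its receptor potential involves no such sum. Her tones suit the question. I will extract the 4-kHz amplitude in each condition, report 20 log₁₀(alone/together), and use the repeats for error bars.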